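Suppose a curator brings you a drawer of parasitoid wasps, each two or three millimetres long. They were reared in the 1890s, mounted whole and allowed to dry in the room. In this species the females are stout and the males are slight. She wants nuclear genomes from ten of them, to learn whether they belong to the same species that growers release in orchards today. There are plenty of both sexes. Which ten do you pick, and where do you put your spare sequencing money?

Lean toward the slight ones. I know the stout females began with more DNA, but you can only sequence what survived. A thicker body may take longer to dry, giving decay more time, and in tiny insects that seems able to cancel the head start. A male fruit fly weighs about a milligram, and that can be enough for a good genome well over a century later.

So take, say, seven males and three females. Multiply each count by its chance of a weak library, using a tenth for males and a third to a half for females, and add. You should plan on about two weak libraries, with most of the spare money held for the females. Remember, too, that male wasps are haploid, so each gives you one allele.

Now, those fractions are borrowed from fruit flies. The evidence is slim, size has not been disentangled from sex, and laboratories report differing outcomes. Test it on your drawer. Sequence lightly, compare insert length, mapping and duplication between the sexes, and let that settle your spending.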